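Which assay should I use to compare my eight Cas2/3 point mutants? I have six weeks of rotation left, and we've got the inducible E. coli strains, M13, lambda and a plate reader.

I'd use a lambda spot assay and compare efficiency of plaquing. It covers about six logs, reads out overnight, and needs only one plate per strain. Use virulent or clear-plaque lambda if you have it, since lysogeny can look like protection, and check that your spacer targets lambda.

Alongside the eight mutants, run wild type, a non-targeting spacer, and the targeting spacer without Cas2/3. That last control shows how much protection comes from Csy binding alone.

- Grow cultures in LB with antibiotics, 0.2% maltose, 10 mM magnesium sulfate and your usual inducers to an OD600 of about 0.5.
- Mix 150 µl with 3 ml of 0.6% top agar at about 48 °C and pour, keeping magnesium and inducers in both layers.
- Dry for 15 minutes, spot 3 to 5 µl of eight tenfold phage dilutions, and incubate overnight at 37 °C.
- Divide each titre by the non-targeting titre, and compare log values from three independent days. Clearing without individual plaques doesn't give a reliable titre.

If several mutants look alike, use the plate reader to separate them. Infect induced cells at an OD600 of 0.1 with MOIs of 0.01, 0.1, 1 and 10, include uninfected wells, and read every ten minutes for twelve hours with shaking. Partial defects often show only at higher MOI or lower induction.

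I'd avoid M13, because Csy alone can suppress it, making a dead mutant look like wild type. It also needs an F-positive host and gives faint plaques. If lambda isn't targeted, or protection barely depends on Cas2/3, clone the protospacer and PAM into a compatible multicopy plasmid and compare transformation efficiencies with a non-target plasmid. Csy alone can partly interfere there too, so credit Cas2/3 only with the excess over that control.

Spend week one on the controls, aiming for at least a hundredfold difference with and without Cas2/3, then two weeks on the mutants. That leaves time for growth curves and a western, if you have a tag or antibody, because an unstable protein looks just like a catalytically dead one.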